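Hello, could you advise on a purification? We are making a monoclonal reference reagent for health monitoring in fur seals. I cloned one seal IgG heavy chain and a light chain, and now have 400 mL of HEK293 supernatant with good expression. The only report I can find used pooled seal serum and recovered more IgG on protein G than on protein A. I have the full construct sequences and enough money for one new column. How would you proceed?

A serum recovery figure comes from all the animals' IgG subclasses passing over the resin together, so it may not describe the one you cloned. Black flying fox IgG1, for instance, purifies on protein A despite the protein G preference of flying fox serum. I cannot vouch for your seal Fc, so test before spending.

1. Identify its subclass and look for binding data on that subclass.
2. Align it with human IgG1 and compare the protein A and G contact residues at the CH2–CH3 junction. A mostly conserved footprint merits a trial, despite a few substitutions.
3. If protein A qualifies, borrow a little and load clarified supernatant below capacity. As starting conditions, wash with 25 mM Tris, 25 mM NaCl, pH 7.4, and elute with 100 mM sodium acetate, 150 mM NaCl, pH 3.0. Neutralise promptly and exchange into PBS.
4. Compare heavy chain across load, flow-through and eluate, since free light chain can mislead. Try protein G if much intact antibody passes through.
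5. Verify size and antigen binding, then buy the resin that worked.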